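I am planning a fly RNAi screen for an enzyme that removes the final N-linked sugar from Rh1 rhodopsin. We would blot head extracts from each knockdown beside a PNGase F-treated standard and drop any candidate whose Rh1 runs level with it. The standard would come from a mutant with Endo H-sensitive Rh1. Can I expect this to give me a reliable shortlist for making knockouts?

You can only if your gel distinguishes one sugar from none, since otherwise real hits would be discarded. Digest the mutant extract completely with each enzyme separately, match buffers, and run the stopped digests alone and mixed, in duplicate. Endo H leaves one GlcNAc, and limited evidence shows that its Rh1 product can run slightly higher. The sugar probably explains this, but the aspartate made by PNGase F might, so compare asparagine-to-glutamine and asparagine-to-aspartate site mutants too. Screen by blot if the mixture reproducibly splits and charge alone cannot explain it. Otherwise, use mass spectrometry.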